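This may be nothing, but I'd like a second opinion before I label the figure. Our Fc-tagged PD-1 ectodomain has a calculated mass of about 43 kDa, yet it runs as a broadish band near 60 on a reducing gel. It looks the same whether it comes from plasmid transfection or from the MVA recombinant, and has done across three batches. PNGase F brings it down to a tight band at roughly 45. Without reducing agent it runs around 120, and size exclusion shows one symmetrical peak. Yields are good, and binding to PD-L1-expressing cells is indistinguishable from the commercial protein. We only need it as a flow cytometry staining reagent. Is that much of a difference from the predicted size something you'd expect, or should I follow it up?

Yes, that's just what I'd expect, and it needs no follow-up. The PD-1 ectodomain has four N-linked glycosylation sites and the Fc adds another per chain. Glycans add mass and bind SDS poorly, so an apparent increase of 15 to 20 kDa is ordinary, and variation among them makes the band broad.

You've also already done the checks that would settle any doubt:

- PNGase F collapses the band to about 45 kDa, showing that N-glycans explain both the breadth and nearly all of the shift. The remaining 2 kDa is within the accuracy of a gel, particularly with prestained markers.
- The non-reduced band at 120 kDa is the disulphide-linked dimer that an Fc fusion should form.
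- A single symmetrical size exclusion peak argues against appreciable aggregation or breakdown.
- Binding matches the commercial protein, which is the test that matters most for a staining reagent.

Getting the same result from two expression systems and three batches also shows that this is a reproducible property of the protein. Mass spectrometry or glycan profiling wouldn't change how you use it.

On the figure, mark the ladder positions as usual and label the band PD-1-Fc. The legend could read: "PD-1-Fc (calculated polypeptide mass 43 kDa) migrates at approximately 60 kDa under reducing conditions owing to N-linked glycosylation, and at approximately 45 kDa after PNGase F treatment. The disulphide-linked dimer migrates at approximately 120 kDa under non-reducing conditions."

If there's room, show the treated and untreated lanes side by side, since that answers the question before a reader asks it. PNGase F itself runs at around 35 kDa, so mark it with an asterisk if it's visible on a stained gel.

For the staining protocol, quote the concentration in µg/ml. Should you need molarity from an A280 measurement, use the polypeptide mass of the dimer, about 86 kDa, because the glycans don't contribute to that reading. On that basis, 1 µg/ml is roughly 12 nM.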